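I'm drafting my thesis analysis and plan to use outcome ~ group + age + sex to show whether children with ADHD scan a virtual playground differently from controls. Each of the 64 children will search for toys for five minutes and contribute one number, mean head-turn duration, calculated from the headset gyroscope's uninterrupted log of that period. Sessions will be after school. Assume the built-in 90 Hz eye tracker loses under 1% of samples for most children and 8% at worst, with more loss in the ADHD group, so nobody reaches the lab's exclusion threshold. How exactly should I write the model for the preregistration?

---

With one continuous value from each of 64 independent children, ordinary linear regression is the natural choice. It could mislead if the recording process manufactured a group difference, and the apparent candidate is the greater eye-tracking loss in children with ADHD, since gaps can split or shorten measured events. However, head turns come from the uninterrupted gyroscope log. Missing gaze samples never enter that calculation and exclude nobody, so they have no evident route to bias it. Adjusting for them could even remove part of the real effect if more movement causes more loss.

Other concerns look small. Everyone is observed for five minutes, after-school testing broadly aligns time of day, and one value per child leaves no need for a random effect. The ADHD group may be more variable, which robust standard errors accommodate. Fidgeting could affect what counts as a turn, so the velocity threshold and minimum amplitude should be fixed in advance and applied identically to both groups.

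The proposed model is very likely adequate and should go ahead as outcome ~ group + age + sex. The preregistration can read as follows.

"Each child's mean head-turn duration in seconds will be calculated from the full five-minute gyroscope log using the prespecified turn definition. We will fit mean_head_turn_duration ~ group + age + sex by ordinary least squares, with group coded 0 for controls and 1 for ADHD, age in years centered on the sample mean, and sex as a categorical covariate. The primary test is the two-sided test of the group coefficient at an alpha of 0.05, using HC3 standard errors. We will report the adjusted mean difference and its 95% confidence interval."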